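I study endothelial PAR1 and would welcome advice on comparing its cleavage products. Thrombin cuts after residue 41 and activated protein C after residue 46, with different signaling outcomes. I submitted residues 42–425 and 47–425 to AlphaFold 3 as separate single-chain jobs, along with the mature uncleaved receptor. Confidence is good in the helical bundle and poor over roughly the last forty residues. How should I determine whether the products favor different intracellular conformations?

Those last forty or so residues stand out, because they form a flexible tail beside an unoccupied effector site. The predictor can use that tail as a stand-in for G protein or arrestin and bias the bundle toward opening. Ignoring its poorly scored coordinates will not reverse this.

First, note how many models have tail residues in the cavity and whether they are wider, since the effect has not been well quantified.

Second, and most important, repeat the predictions with a shared endpoint immediately beyond helix 8, keeping your three N-termini. Run 20 seeds per form, taking five models from each. Check the folding of helix 8 and try one adjacent endpoint.

Third, histogram the Cα separation of generic positions 3.50 and 6.36 against that of 5.58 and 8.47. Do likewise for two ligand-pocket distances, add experimental reference structures, and record N-terminal docking, even in uncleaved PAR1.

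Finally, use long versus short inputs to assess the tail, and compare only short inputs to assess cleavage. Follow up predicted differences with G protein and arrestin recruitment measurements.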